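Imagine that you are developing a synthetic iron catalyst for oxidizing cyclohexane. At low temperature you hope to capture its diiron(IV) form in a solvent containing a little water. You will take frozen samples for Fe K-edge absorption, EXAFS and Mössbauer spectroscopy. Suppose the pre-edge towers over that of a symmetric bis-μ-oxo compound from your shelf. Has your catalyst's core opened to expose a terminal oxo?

A quick yes would mistake low symmetry for a broken bridge. That big peak tells you that one iron, at least, is far from centrosymmetric. Closed cores can manage this too. In calculations, an unevenly bridged one with a terminal hydroxide reaches open-core intensity, around four times the symmetric value. Now, that number belongs to one high-spin model of methane monooxygenase. You must work out the size for your own ligands and spin state.

So put three families into the computer: symmetric closed, asymmetric closed and open. Vary the bridges and terminal protonation, and make sure the closed hydroxide form is there. Calibrate every pre-edge against the same known complexes, allowing at least ten percent in area.

What if two families match? Compare their calculated iron separations with EXAFS, allowing about 0.2 Å. Then simulate the Mössbauer spectra with each model's two isomer shifts and the observed quadrupole splitting. A single narrow doublet counts against widely different shifts, and its position must fit as well. Back the structure that best explains all three measurements.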